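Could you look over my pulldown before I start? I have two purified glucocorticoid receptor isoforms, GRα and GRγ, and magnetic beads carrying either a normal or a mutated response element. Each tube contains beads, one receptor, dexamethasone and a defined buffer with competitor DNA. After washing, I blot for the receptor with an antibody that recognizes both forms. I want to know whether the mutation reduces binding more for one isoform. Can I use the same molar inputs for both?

Matching inputs is the standard choice, and it can mislead when receptor is used to capture coactivators from extract. There, extra receptor can reduce recovery, so each isoform needs its own recruitment titration.

Your tubes contain no extract or coactivators, and you measure the receptor's own binding, so go ahead with matched molar inputs. Run the same concentration series on both templates, include DNA-free beads, and keep the blot within its linear range. Subtract bead background, then compare mutant-to-normal binding ratios below saturation across three independent experiments.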